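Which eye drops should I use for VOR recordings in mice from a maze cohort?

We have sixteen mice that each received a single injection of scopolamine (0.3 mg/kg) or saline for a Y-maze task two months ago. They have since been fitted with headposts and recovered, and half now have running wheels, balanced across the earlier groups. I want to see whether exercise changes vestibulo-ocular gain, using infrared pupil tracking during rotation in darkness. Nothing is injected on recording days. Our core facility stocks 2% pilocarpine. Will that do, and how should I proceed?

Yes, pilocarpine alone should do.

Scopolamine causes trouble when it is in the animal during recording. It occupies the muscarinic receptors of the iris sphincter, leaving pilocarpine little to act on, and the pupil stays too wide to follow. In those experiments, the remedy is to reduce the dilator's adrenergic drive as well, by giving every group brimonidine/timolol alongside pilocarpine. Your mice had one small dose two months ago. It has long since cleared, so those receptors are available and the ordinary preparation applies.

1. Accustom the mice to head fixation, so that they are calm but awake on the table.
2. Put a small drop of pilocarpine on the eye you will film, and wick away what spills over. Use the facility's usual volume, or try 1–2 μL and adjust to the least that lasts the session. Treat runners and sedentary mice identically.
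3. Allow roughly a quarter of an hour, then inspect the image with the lights off. The pupil's edge should remain clear of the eyelids across the range of eye movement.
4. Calibrate each eye, noting pupil diameter and correcting for it. The same drop does not produce the same size in every animal.
5. Present the same frequencies in the same order and at matching times after the drop. Gain can fall a little on repeat testing, so give both groups equal exposure to the table.
6. Check alertness and body temperature as you go, because a drowsy mouse has a weaker reflex.
7. Calculate gain as eye amplitude divided by table amplitude, and compare the housing groups at each frequency.

There is no reason to buy the additional drops for this cohort. Brimonidine can sedate mice and timolol can slow the heart, and you would be accepting those risks to get around a block that is no longer there.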